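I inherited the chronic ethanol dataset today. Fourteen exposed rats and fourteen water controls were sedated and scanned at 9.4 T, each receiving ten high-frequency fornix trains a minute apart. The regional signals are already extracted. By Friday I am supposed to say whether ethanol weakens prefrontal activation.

My first instinct is a t-test on everyone's prefrontal mean. However, roughly half of such sessions begin with a lingering hippocampal response, a likely afterdischarge, and their prefrontal activation can be weaker even late in the run. An uneven share could impersonate an ethanol effect.

So I will sort coded sessions by whether the first hippocampal response recovers promptly. Then I will test ethanol against water within each type, using each rat's mean over trains five through ten. Ethanol might alter the proportions, so the tallies and pooled test go alongside.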